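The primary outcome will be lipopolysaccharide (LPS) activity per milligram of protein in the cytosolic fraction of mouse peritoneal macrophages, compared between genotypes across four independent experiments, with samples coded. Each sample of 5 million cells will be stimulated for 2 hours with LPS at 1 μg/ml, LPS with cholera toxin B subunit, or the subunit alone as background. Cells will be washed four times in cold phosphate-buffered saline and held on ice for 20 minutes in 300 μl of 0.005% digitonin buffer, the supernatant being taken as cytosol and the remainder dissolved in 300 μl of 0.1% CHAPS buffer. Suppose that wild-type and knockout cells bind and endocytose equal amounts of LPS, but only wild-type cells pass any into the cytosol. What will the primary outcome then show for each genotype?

Your comparison depends on whether the digitonin supernatant picks up LPS that never reached the cytosol. Both genotypes will carry surface and endosomal LPS, and that pool may be much larger than the translocated one. For example, if wild-type cells transferred 5% of their LPS and extraction released 5% of the rest, a true all-or-none difference would look only about twofold.

Your conditions work against leakage on that scale, though. Digitonin at 0.005% is 50 μg/ml, a concentration that perforates the cholesterol-rich plasma membrane without dissolving it, and brief exposure on ice generally leaves endosomes and lysosomes largely intact. Four washes remove most free LPS, and membrane-associated material should mainly stay behind for the CHAPS extraction. Some carryover is likely, but with equal binding and uptake it should be similar in both genotypes. It would reduce the fold difference without creating or reversing one, and would hide it only if it greatly exceeded the amount delivered.

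Cytosolic LPS could also activate caspase-11 and make wild-type cells lose their contents before extraction. That would require substantial pyroptosis, which is unlikely within two hours in cells that have not been primed.

You should therefore expect clearly higher LPS activity per milligram of cytosolic protein in wild-type cells, most evidently with LPS plus cholera toxin B, which promotes delivery. Knockout cells should read low, near the subunit-only background or somewhat above it, since that control contains no added LPS to carry over. LPS alone will show a smaller difference to the extent that it enters unaided, and the residual fractions should contain plenty of LPS in both genotypes. A small knockout signal would not by itself indicate translocation, and blotting the fractions for Na/K-ATPase, EEA1 or Rab7, and LAMP1 would document the separation.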